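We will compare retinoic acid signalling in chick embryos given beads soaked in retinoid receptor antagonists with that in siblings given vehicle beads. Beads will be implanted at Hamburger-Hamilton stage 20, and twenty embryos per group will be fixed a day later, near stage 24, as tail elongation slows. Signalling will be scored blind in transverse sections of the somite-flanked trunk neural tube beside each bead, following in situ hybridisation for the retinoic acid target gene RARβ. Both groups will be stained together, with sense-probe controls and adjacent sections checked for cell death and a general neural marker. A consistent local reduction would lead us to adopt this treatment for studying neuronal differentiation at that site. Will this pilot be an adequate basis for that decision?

For a reduction to be visible, the control tissue must still express RARβ when we fix it. Retinoid signalling changes around the tail bud as elongation slows, which could make a readout there hard to interpret. Our sections, however, come from trunk neural tube flanked by somites. Neighbouring mesoderm still supplies retinoic acid there, and the neural tube expresses RARβ at these stages, so we should have a signal to lose.

Could a real block have become invisible after a day? RARβ is a direct receptor target, and a day should allow existing transcripts to decay. The bead provides a continuing local supply, although that will decline. If it ran out early enough for expression to recover, we would miss a brief inhibition, but such a short effect would also be less useful for studying differentiation. It would not lead us to adopt an ineffective treatment.

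A weaker stain could also come from injury, since implantation might damage the neural tube or disturb the somites that supply it. Vehicle beads reproduce the surgery and solvent, while the adjacent sections would reveal drug-related death or loss of neural tissue. Even if dead cells had already been cleared, substantial damage should leave a thinner or distorted tube. A preserved neural marker alongside reduced RARβ would be hard to explain through general toxicity.

That leaves uneven staining or differences in embryo age. Processing siblings together limits both, the sense probe shows background, and blind scoring keeps our expectations out of the result. Neither source of variation should repeatedly produce a pale region beside antagonist beads alone. Although in situ staining is only roughly quantitative, twenty embryos per group is ample for the consistent local change that we require.

Yes, we can be reasonably confident that this pilot is an adequate basis for the decision. We should run it as planned and adopt the treatment at that site if the consistent local reduction appears.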